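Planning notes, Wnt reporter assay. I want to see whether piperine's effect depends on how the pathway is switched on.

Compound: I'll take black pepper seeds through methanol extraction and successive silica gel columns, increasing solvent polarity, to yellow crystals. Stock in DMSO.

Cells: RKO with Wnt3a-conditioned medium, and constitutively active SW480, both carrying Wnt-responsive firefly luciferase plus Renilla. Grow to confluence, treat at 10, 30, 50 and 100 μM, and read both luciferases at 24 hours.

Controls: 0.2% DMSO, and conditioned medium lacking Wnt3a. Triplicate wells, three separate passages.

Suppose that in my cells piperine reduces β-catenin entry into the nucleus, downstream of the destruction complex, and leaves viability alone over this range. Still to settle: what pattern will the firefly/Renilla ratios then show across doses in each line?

Ratios should fall with dose in both lines. Wnt3a in RKO and mutant APC in SW480 both stabilise β-catenin upstream of nuclear entry, so neither bypasses the block.

Could the crystals be something else? Piperine is by far pepper's dominant alkaloid, and silica chromatography followed by crystallisation readily yields it. A few percent of related amides would barely change the dose, and would need exceptional potency to alter the pattern.

The prediction holds. Expect dose-dependent suppression relative to DMSO in stimulated RKO and in SW480, greatest at 100 μM, though not necessarily equal in size. RKO without Wnt3a should stay near baseline. Inhibition will not depend on how the pathway is activated.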